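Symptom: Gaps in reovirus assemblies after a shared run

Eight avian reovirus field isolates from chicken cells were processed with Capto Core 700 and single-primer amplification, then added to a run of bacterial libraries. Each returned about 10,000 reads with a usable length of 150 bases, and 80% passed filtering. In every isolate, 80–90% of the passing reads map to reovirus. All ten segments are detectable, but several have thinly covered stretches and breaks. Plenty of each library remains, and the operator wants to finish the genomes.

**Likely cause:** The libraries received too few reads. Sequence them again with a larger allocation.

**Reasoning:** Gaps after this preparation often arise because chicken rRNA survives cleanup and amplification, leaving only a few percent of reads for the virus. That situation calls for rRNA depletion before reverse transcription, and a good result from a culture-adapted control does not exclude it. Here, however, every field isolate is itself at least 80% viral. Host material is not crowding these libraries, and rebuilding them could improve viral yield by a quarter at most.

**Remedy:**

1. Confirm the shortfall. Mean depth equals raw reads × usable length × pass fraction × viral fraction / genome length. Here, 10,000 × 150 × 0.8 × 0.8 / 23,500 is about 41×. Coverage is uneven, so gaps at that average are unsurprising.
2. Set a target of 200× mean depth, which should put each segment at about 30× or more. The requirement is 200 × 23,500 / (150 × 0.8 × 0.8), or about 49,000 raw reads per isolate.
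3. Requantify the remaining libraries and pool them in equal molar amounts. Requesting 75,000 reads each, or 600,000 altogether, allows for pooling error.
4. Combine the new reads with the earlier ones for each isolate. Trim adapters and amplification primer, filter for quality and remove the small number of chicken reads.
5. Assemble de novo and check that the ten segments sum to roughly 23.5 kb. Map the reads back and examine coverage along each segment, since the mean alone cannot establish completeness.

**If the problem persists:** A stretch that stays thin while its neighbors deepen may have amplified poorly, and it can be closed with a specific RT-PCR. An oversized assembly containing distinct, well-supported versions of a segment points toward mixed strains. Consider deeper sequencing or plaque purification for that isolate.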